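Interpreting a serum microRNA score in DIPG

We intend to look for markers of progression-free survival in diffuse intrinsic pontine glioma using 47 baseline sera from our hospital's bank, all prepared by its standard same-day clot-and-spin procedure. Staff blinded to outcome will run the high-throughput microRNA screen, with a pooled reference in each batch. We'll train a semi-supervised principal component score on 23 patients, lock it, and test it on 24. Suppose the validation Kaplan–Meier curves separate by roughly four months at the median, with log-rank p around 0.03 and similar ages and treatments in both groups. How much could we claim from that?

Let's draw the two validation groups and ask what separates them besides the biology we hope to measure. They come from one bank, were sampled at baseline, and have similar ages and treatments. The score was locked before it met their outcomes, so overfitting in the first 23 patients cannot manufacture separation in the other 24.

We might worry about hemolysis, since red cells release miR-451a, miR-16 and other microRNAs, and a pooled reference corrects batch shifts without correcting an individual damaged sample. But to create this result, hemolysis would have to influence the score substantially and track early progression in both sets of patients. With one same-day procedure, carried out before outcomes were known, we have little reason to expect that. Sporadic hemolysis would mostly add noise and weaken the separation. Checking the miR-451a to miR-23a ratio is easy, but I would not discount the finding on this ground. Likewise, the contribution from platelets during clotting is part of what we are measuring in serum, though it means the score may not transfer to plasma.

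The real limit is precision. With about 12 patients per group and most progressing, p around 0.03 corresponds very roughly to a hazard ratio of 2.5, with an interval from 1.1 to 6. The four-month difference is similarly loose, and a result that just reaches significance in a small sample tends to overstate the effect.

We can claim that a locked baseline serum microRNA score was associated with progression-free survival in held-out patients, which is genuine preliminary evidence of prognostic value in a disease where four months matters. We should report the hazard ratio and its interval as a single-centre internal validation, and seek an external cohort before clinical use. The result does not establish that the microRNAs come from the tumour or predict benefit from a particular treatment.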